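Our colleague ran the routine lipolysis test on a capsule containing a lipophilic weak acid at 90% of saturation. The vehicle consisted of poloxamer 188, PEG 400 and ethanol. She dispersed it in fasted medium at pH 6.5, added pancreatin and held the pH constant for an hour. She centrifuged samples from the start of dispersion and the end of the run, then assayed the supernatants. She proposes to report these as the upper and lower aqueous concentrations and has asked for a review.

Taking the endpoint as the lower value is standard practice, and its weakness is that it misses any dip followed by recovery. That matters when a formulation rich in medium-chain glycerides is loaded near saturation. The first minutes of digestion can move drug into a dense oil and precipitate, with some returning later. Such a formulation calls for samples just before enzyme addition and about 5 minutes afterwards.

This capsule, however, contains only poloxamer, PEG and ethanol. None is a substrate for lipase, so the vehicle releases no burst of digestion products to cause that temporary dip. The high loading still matters, but in the ordinary way. Dilution weakens the solvent, and any excess drug tends to precipitate as time passes. At constant pH, the concentration should stay level or fall towards a plateau.

Her early and final samples are therefore suitable. She should correct for added volumes, calculate percent aqueous as 100 × supernatant concentration / total concentration, and report the range as proposed. No extra early digestion sample is needed.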